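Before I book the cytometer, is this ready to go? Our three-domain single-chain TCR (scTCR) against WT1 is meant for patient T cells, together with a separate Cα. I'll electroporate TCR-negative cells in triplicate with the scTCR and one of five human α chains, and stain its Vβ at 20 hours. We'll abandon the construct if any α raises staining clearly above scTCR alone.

Not yet. Your rejection rule rests on an encounter with no competitors, and molecules denied their preferred partners often settle for others. In patient cells, β would take up α and your Cα would bid for the scTCR. Without them nearly any α rescues surface expression, so you would probably abandon even a good construct.

Add wells containing a nonparental full-length β from a different Vβ family, and see how much Vβ signal remains. Also make a CDR3α point mutant that, with Cα, still reaches the surface but cannot bind multimer. Restoration of binding by intact parental α then reveals true Vα replacement. Test that with β and Cα present, reading multimer, since Cα itself raises Vβ staining. Confirm in primary T cells, and let only mispairing that survives this competition count towards rejection.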